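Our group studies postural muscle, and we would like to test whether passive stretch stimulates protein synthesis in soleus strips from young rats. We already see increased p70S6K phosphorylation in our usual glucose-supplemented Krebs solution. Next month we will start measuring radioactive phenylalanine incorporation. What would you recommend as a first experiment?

Signaling and synthesis can respond differently depending on the incubation medium. In mouse EDL, Krebs-Henseleit can conceal stretch-induced synthesis despite mTOR activation, even when glucose and 1× MEM amino acids are supplied. High-glucose DMEM permits both responses. That knowledge has a small evidence base, and rat soleus needs its own validation. Start with resting and stretched strips in DMEM (25 mM glucose), running your current solution alongside if tissue allows. Assess phosphorylation and incorporation under identical conditions, and adopt a medium only after seeing stretch increase incorporation in it.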